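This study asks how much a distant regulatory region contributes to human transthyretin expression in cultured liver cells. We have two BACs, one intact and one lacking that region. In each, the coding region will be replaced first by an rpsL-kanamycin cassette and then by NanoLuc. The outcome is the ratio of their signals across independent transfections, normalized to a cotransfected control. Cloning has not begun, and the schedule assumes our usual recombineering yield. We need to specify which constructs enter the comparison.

The comparison depends on recovering two intact intermediates, so both cassettes will be inserted opposite to transthyretin. At this locus, the gene's direction fails to give stable clones, despite the cassette's independent promoter and later removal. Our usual yield could therefore promise many clones and deliver none, and accepting a rearranged survivor could mimic a regulatory effect.

1. We will attach the 50-base upstream arm to the cassette's kanamycin end and the 50-base downstream arm to its promoter end.
2. We will prescreen both junctions by PCR, check pulsed-field digests, and retransform into fresh streptomycin-resistant cells, selecting for backbone and cassette.
3. Each intermediate must retain its digest and streptomycin sensitivity after regrowth. The orientation evidence is limited and its mechanism unknown, so the deletion BAC will be checked separately. Failure despite working controls will prompt a flip.
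4. We will restore recombineering and exchange in NanoLuc, in transthyretin's direction, under streptomycin selection.

Only BACs that pass another retransformation, digest, and sequencing of insert and junctions will contribute to the deleted-to-intact signal ratio.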